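How much of a result belongs to the sample, and how much to the settings? Researchers comparing recorded navigation neurons with simulations must choose which moments to analyse. Selecting bursts of activity makes the recordings look more orderly, probably because those bursts mark reliable rhythms. Random selection hands the advantage to simulations without rhythms.

Sensor developers face a related choice when screening DNA strands that report a chemical by refolding. A strand's signal can disappear or change sign with temperature, although it still binds. In either job, one uniform setting can condemn a candidate that another setting would favour.

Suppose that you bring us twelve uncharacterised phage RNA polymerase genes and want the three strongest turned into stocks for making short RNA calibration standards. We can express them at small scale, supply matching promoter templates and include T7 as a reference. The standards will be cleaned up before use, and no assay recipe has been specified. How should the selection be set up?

Your enzymes come from different sources, so whichever conditions we pick will sit nearer to some of their optima than to others. Reaction pH acts as the sampling rule or sensor temperature does. Defaulting to T7's value would depress the scores of acid-preferring enzymes, and you could pay for stocks of the wrong three.

We therefore ask you to include pH 6.5 from the outset. Some mined polymerases peak sharply there, and ordinary T7 buffer understates them by roughly two- to sixfold. We cannot predict which will, and a series ending at 7.0 can miss most of the rise. Request 40 mM MES at 6.5 and HEPES at 7.5, both at 37 °C, adding 6.0 and 8.0 if material allows. We will read aptamer signals in a shared neutral buffer and score each enzyme at its best. Before ordering stocks, confirm the leaders by full-length yield at the size of your standards.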